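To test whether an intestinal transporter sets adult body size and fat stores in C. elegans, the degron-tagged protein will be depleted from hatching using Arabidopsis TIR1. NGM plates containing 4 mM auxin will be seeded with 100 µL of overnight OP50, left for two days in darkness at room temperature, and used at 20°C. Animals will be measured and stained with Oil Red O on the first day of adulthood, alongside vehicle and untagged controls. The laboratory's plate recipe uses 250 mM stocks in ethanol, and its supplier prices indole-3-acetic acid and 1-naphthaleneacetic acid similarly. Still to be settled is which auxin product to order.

The choice of auxin depends on effective depletion and on what else the plates do to growth and fat storage. Arabidopsis TIR1 responds to both indole-3-acetic acid and 1-naphthaleneacetic acid at millimolar concentrations, and the intestine is readily exposed, so potency is unlikely to separate them at 4 mM. The indole compound is more sensitive to light, but dark storage and roughly three days of larval development make that a minor consideration.

The food supply matters more. A small volume of OP50 must grow into a lawn on the drug itself, and 4 mM indole-3-acetic acid can inhibit that growth. Thinner or physiologically altered lawns could produce smaller, leaner adults, which is also the expected result of losing an intestinal transporter. Untagged animals on auxin would reveal a general effect, but could miss a mild food restriction that becomes limiting only when transport is impaired. This favors the naphthalene compound, although it cannot be assumed entirely harmless to bacteria.

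The solvent also bears directly on the readout. Diluting a 250 mM stock to 4 mM leaves 1.6% ethanol, about 270 mM before evaporation. Worms can metabolize ethanol to acetate and use that carbon for lipid synthesis, so exposure from hatching risks shifting Oil Red O staining or partly masking a nutritional defect. Vehicle plates equalize the exposure without removing that interaction. Buying either free acid for the existing recipe would retain the problem, whereas the potassium salt of naphthaleneacetic acid dissolves readily in water.

The product to order is therefore potassium 1-naphthaleneacetate, sold as K-NAA, to be prepared as a filter-sterilized 250 mM aqueous stock and used at 4 mM, with water as the vehicle. Confidence in this choice is fairly high, since it eliminates ethanol and probably reduces the feeding risk. As the one precaution, lawns on the first auxin and vehicle plates should be compared before larvae are added, with equal amounts of concentrated, pregrown OP50 substituted throughout if they differ.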